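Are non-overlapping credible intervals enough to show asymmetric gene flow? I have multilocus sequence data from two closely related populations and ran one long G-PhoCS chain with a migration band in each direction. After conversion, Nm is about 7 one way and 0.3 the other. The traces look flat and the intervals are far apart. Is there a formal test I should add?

That Nm of 7 is what stands out. Beyond about 1, separate G-PhoCS runs can contradict each other on strength and direction, probably because the populations are close to freely interbreeding. Your intervals describe only the explanation this chain settled on, so even the 0.3 is doubtful.

The useful test has two parts. Check for agreement among at least three chains with different seeds. Then repeatedly analyse simulations resembling your data, confirming that one-way migration is identified correctly and symmetric migration creates no false imbalance. Without both, report high gene flow and leave direction open.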